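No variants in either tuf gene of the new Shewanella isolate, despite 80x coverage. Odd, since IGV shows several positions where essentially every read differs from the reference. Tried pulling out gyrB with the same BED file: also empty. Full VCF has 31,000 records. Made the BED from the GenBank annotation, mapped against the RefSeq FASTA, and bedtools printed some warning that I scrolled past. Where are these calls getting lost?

They're almost certainly being lost at the bedtools step, because the sequence names don't match. GenBank and RefSeq use different accessions for the same sequence, with RefSeq typically adding NZ_ or using an NC_ number. That would empty every intersection, and the warning was probably about inconsistent naming conventions.

Compare `cut -f1 genes.bed | sort -u` with `bcftools query -f '%CHROM\n' calls.vcf.gz | sort -u`, including the version suffixes.

- If the names differ, rebuild the BED from the GFF that accompanies your RefSeq FASTA, subtracting one from the starts. Renaming column one also works if the sequences are identical, which NCBI's assembly report will tell you.
- If they match, load the BED in IGV to check that it lands on the genes, and make sure it is tab-delimited without Windows line endings.

Then rerun `bedtools intersect -header -u -a calls.vcf.gz -b genes.bed`. Loading the full VCF in IGV will also show straight away whether the calls exist.

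If gyrB comes back but tuf stays empty, you have a second problem. The two tuf copies are usually nearly identical, so reads can get MAPQ 0 and be ignored by the caller while still appearing in IGV, drawn hollow. In that case, compare each copy from a long-read assembly, or amplify each from its unique flanks and Sanger sequence it.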